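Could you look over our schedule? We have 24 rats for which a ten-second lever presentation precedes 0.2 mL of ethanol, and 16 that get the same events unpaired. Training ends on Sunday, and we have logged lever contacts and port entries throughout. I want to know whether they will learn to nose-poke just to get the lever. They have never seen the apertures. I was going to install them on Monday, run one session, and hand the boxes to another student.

Keep the boxes until Friday, because the most valuable change is to run about four daily tests. The first session suffers least from extinction, yet it can miss conditioned reinforcement by an ethanol cue. Preference may appear in only some later sessions, and only in sign-trackers.

1. On Sunday, use your logs to identify the sign-trackers, meaning the rats that engage the lever. Write down your comparisons, including these animals against the other paired rats.

2. On Monday, take out the port and install both apertures. If you want to habituate, let every rat explore briefly while you record pokes, with no lever or ethanol. There is no established duration, so pilot one at which poking drops but persists. Use the counts to balance side preferences when assigning active apertures.

3. From Tuesday to Friday, test daily without ethanol. Each of the first three active pokes earns 2.5 seconds of lever, after which a variable-ratio 2 schedule applies. Inactive pokes earn nothing. End 30 minutes after the first active poke, or at 60 minutes if there is none.

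4. Compute active minus inactive pokes in paired rats, and subtract the equivalent in unpaired rats. Analyze group, aperture and session together, correcting your planned comparisons for multiple testing.

5. Graph both apertures by day, since preference can come and go. A significant Wednesday beside a nonsignificant Tuesday does not itself demonstrate change.

6. Log contacts with the earned lever as evidence of attraction only. Keep any correlation between sign-tracking and active pokes within groups, as pooling can inflate it.

Monday's habituation cannot replace the extra days or assure an effect on Tuesday. Exploration is only a possible reason for the delay, and gradual learning is another.

Finally, treat this week as a check of your own timing. Laboratories disagree: the delay was seen in one working with ethanol, while others routinely get food cue effects in one session without reporting habituation.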